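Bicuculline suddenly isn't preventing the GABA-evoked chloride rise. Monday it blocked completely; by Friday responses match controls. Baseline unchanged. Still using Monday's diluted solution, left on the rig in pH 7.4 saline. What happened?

Your bicuculline has almost certainly hydrolysed. At pH 7.4 its lactone ring opens to give bicucine, a much weaker antagonist. The half-life is roughly 45 minutes at room temperature, so essentially none would be left by Friday. That fits normal GABA responses and an unchanged baseline.

Discard the solution, flush the line, and do the following:

- Dissolve the free base in dry DMSO at 20 to 50 mM, and store single-use aliquots at -20 °C in the dark.
- Dilute to Monday's concentration, typically 10 to 30 µM, just before each application. Even a morning's solution will have faded by lunch.
- Preapply for two to five minutes, keep it present during the GABA pulse, and match the DMSO in controls.

To confirm, give one coverslip GABA alone, GABA with the old solution, GABA with fresh bicuculline, and GABA after washout. A reversible block with only the fresh drug settles it.

If fresh drug also fails, make a new stock from powder, check delivery by running dye through that line, and make sure the GABA concentration hasn't gone up, since extra agonist can overcome a competitive block.

For long sessions, I'd switch to 10 µM gabazine, which is stable in saline all day. Bicuculline methiodide and methochloride are also more stable than the free base, but they block SK channels, which matters if firing affects your readout.

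Repeat the antagonist runs made with the aged solution, including any from late Monday, because a partial block could be mistaken for a bicuculline-insensitive component.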